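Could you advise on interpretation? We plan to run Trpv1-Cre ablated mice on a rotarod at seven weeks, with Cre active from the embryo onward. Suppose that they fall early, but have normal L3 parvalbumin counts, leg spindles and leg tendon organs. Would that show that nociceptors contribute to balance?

Your argument needs one marker to pick out one population, and markers often have other owners. Several genes for a gut bile acid pathway can appear together without the pathway, probably from other bacteria, so their agreement is falsely reassuring.

Your three controls also share a blind spot, since all mainly reflect the limb. You could credit nociceptors with the work of missing proprioceptors.

Embryonic expression makes Trpv1-Cre recombine in proprioceptors that supply back muscles and contact the median motor column. These are molecularly distinct from limb proprioceptors, so sparing would remain unproven. Against littermates, count T6-T9 parvalbumin/Runx3 neurons, innervated erector spinae endings, and VGLUT1 boutons on median versus lateral column motor neurons. Selective back losses would leave the cause of the falls open.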